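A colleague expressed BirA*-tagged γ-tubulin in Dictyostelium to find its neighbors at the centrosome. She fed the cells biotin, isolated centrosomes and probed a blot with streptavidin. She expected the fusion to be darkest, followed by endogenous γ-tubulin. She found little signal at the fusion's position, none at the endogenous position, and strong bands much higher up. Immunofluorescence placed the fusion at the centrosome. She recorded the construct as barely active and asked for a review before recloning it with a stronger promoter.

Keep the strain, because a working γ-tubulin fusion is expected to look like this. Her prediction used distance alone, whereas a better rough guide is:

signal ≈ amount near the ligase × proximity factor × ability to accept biotin.

Dictyostelium γ-tubulin accepts biotin poorly, even with the ligase attached. The scaffolds CDK5RAP2 and CP148 should therefore be strong, the fusion weak, and endogenous γ-tubulin faint or invisible. That order rests on qualitative blots and implies no ratios. Too few accessible lysines is a possible but untested explanation.

To check, she should run the centrosomes in one broad lane and cut the membrane into strips. She should probe one with streptavidin and the others with antibodies against γ-tubulin and each scaffold, then realign them. A ligase-only preparation will identify background, including the naturally biotinylated carboxylases near 77 and 80 kDa.

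If both forms of γ-tubulin are clear by antibody and the scaffolds are labeled above background, the construct works. Its localization and its labeling of neighbors are the tests that count, and recloning is unnecessary.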